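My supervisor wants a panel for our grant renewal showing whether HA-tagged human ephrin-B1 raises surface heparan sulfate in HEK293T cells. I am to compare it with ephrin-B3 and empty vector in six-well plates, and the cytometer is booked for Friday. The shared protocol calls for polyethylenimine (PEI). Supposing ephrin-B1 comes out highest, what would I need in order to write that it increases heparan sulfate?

I need a baseline that represents normal cells, and the shared protocol will not give me one. PEI lowers surface heparan sulfate staining in this line. Under those conditions ephrin-B1 reads higher than mock and ephrin-B3 does not, so I would get an attractive, specific-looking panel. But a protein that only worked against PEI would give me exactly the same panel, even with perfectly equal dosing.

PEI probably causes the proteoglycans to be endocytosed, though it might instead sit on the chains and block the antibody. I do not have to decide, because changing reagent covers both. Staining only tells me how much epitope is accessible, so turnover stays out of the legend.

Here is my week.

1. I will transfect all three plasmids with Lipofectamine. This matters more than anything else on the list, and ephrin-B1 expression should be much the same as with PEI.
2. I will leave one well untreated in each replicate so that normal staining appears on the graph.
3. I will set aside duplicate wells for expression blots, so that a flat result cannot be blamed on missing protein.
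4. On Friday I will suspend the cells in PBS with 1% BSA and incubate them with 10E4, at 10 μg/mL, for 30 minutes at 4 °C.
5. After washing, I will add FITC anti-mouse IgM, including to control aliquots that had no primary.
6. I will gate on viable cells and collect at least 20,000 per sample.

What has been seen at the bench is that Lipofectamine mock cells stain like untreated ones and ephrin-B1 brings no increase. I will tell my supervisor today to expect level bars, order the Lipofectamine, and keep the word "increases" out of the renewal unless ephrin-B1 beats mock in that run.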